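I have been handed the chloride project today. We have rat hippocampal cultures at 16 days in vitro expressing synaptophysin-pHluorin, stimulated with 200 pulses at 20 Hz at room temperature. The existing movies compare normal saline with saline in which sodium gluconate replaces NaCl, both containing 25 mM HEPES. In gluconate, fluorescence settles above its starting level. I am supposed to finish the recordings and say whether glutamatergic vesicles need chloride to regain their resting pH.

The usual approach is to blame chloride because everything else was matched, but equal HEPES need not have equal effects. Vesicles trap bath buffer during endocytosis. With normal chloride they acidify fully regardless, whereas in low chloride the buffer load can set their final pH. Our plateau might vanish with less HEPES or another substitute.

The proposed reason is that chloride efflux supports glutamate entry, which offsets the charge of pumped protons. Without it, the pump stalls early. That mechanism is inferred and the evidence is thin, so I need my own controls.

Above all, I will compare chloride, gluconate and non-buffering methanesulfonate, each in 5 and 25 mM HEPES. Gluconate's buffering looks small on paper, but I will run all six anyway. Iodide is unsuitable because it permeates many chloride conductances.

I will switch solutions shortly before recording to limit cytosolic changes. A luminal VGAT antibody will mark GABAergic boutons for separate analysis, since they may behave differently.

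Substitution reduces amplitudes, so I will scale each trace from zero at baseline to one at the end of stimulation, then fit an exponential with a free plateau, P.

To separate acidification from endocytosis, I will rapidly apply MES saline at pH 5.25 immediately after stimulation, image at about 5 Hz and fit the decay of the protected fluorescence. An unstimulated quench will give background and exchange speed. I expect a control time constant near 5 seconds.

If the plateau resists acid, it is internal, although that does not establish its cause. I can then define f(pH) = 1/(1 + 10^(1.35 × (7.09 − pH))), calculate q = f(5.6) + P × [f(7.3) − f(5.6)], and obtain pH = 7.09 − log10(1/q − 1)/1.35.

I will attribute to chloride only what survives both substitutes and both HEPES levels. If only slowing survives, chloride speeds acidification and the plateau depends on buffering. If the plateau persists throughout, I will investigate retrieval, free calcium and a real chloride requirement.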